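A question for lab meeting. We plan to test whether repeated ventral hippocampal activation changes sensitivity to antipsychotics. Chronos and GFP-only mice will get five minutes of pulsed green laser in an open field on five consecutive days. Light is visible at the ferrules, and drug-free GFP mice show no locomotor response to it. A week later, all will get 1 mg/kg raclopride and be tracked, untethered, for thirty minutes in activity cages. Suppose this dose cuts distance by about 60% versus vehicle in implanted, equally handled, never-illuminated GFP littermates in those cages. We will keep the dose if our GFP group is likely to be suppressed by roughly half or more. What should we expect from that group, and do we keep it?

The 60% reduction comes from littermates that share our controls' GFP expression, implants and handling, and it was measured at the same dose in the same cages. That is a close match, so my starting expectation is similar suppression. The main thing our GFP group adds is five short sessions of laser light, ending a week before the drug.

If they ended up only weakly suppressed after a properly run experiment, I would have to look to those sessions. The light is visible, so it could act as an arousing or learned cue, and salient stimulation can partly overcome the inactivity caused by D2 blockade. The lack of a locomotor response in drug-free mice would not exclude an effect that emerges only under raclopride.

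However, that explanation needs the cue to be present while the drug is acting. Our mice will be tested untethered, without laser light, in activity cages instead of the open field. The light will never have been paired with raclopride, and there is no earlier dosing to produce tolerance. I cannot see a convincing route from that cue to a much weaker response.

A lasting effect of tissue heating is another thought, as I do not know the laser power. But it would have to alter dopamine-dependent movement substantially a week later, after brief pulsed exposures that leave locomotion unchanged at the time. That seems unlikely. GFP is not a light-gated channel, so I also have no reason to expect the plasticity we hope to induce with Chronos.

Could habituation lower baseline activity enough to conceal suppression? The reference mice were equally handled, and any carryover from the open field to different cages should be modest. Ordinary sampling variation seems a likelier reason to miss 60% by several points. With about 40% of vehicle activity remaining, there should also be room to see the Chronos group move in either direction.

I expect the GFP group to travel roughly 60% less than it would on vehicle, and I am fairly confident it will meet our threshold of about half. We keep 1 mg/kg.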